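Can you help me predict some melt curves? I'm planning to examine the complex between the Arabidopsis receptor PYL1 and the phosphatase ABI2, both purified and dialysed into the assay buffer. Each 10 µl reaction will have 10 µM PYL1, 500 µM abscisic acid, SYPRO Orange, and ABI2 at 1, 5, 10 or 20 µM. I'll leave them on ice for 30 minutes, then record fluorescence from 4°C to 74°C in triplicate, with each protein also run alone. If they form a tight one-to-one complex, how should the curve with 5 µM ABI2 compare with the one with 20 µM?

Let's count what each well contains. Abscisic acid is in large excess, so with tight binding, 5 µM ABI2 gives us 5 µM complex and 5 µM spare ligand-bound PYL1. At 20 µM ABI2, we have 10 µM complex and 10 µM spare ABI2.

Are our references comparable? Dialysis matches the buffers, so varying ABI2 shouldn't change the solvent. Abscisic acid stabilises PYL1, however, so we should keep it in the single-protein wells to identify the leftover species correctly. We also can't assume equal fluorescence per molecule, and higher protein loads may compete for dye. That affects amplitudes much more than positions, so it shouldn't change our assignments.

We therefore expect both curves to contain a complex transition at roughly the same temperature, stabilised relative to the less stable partner. At 5 µM, it should be accompanied by a transition matching PYL1 plus abscisic acid, with essentially no free ABI2 transition. At 20 µM, the complex contribution should be larger, very roughly double, and the free PYL1 feature should give way to a prominent one matching ABI2 alone. Closely spaced transitions may appear as shoulders. The 10 µM mixture should come closest to a single transition.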